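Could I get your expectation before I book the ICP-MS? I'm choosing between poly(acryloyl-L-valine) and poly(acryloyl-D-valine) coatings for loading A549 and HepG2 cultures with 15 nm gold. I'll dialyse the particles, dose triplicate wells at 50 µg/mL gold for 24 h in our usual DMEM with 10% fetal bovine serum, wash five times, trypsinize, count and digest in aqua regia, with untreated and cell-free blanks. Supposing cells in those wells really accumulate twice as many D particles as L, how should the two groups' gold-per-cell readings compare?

Let's start with what ICP-MS expects. It is calibrated on dissolved metal, so it relies on our sample becoming the same kind of solution as the standards. Do these particles qualify? Aqua regia readily dissolves 15 nm gold, and a thin, permeable polymer coat offers little protection. Both preparations become chloroaurate, with no memory of handedness, and keeping hydrochloric acid in the diluent holds that gold in solution.

The wash-and-count part comes from soluble compounds, and assumes that whatever stays outside the cells rinses away. Particles can settle or stick, so we should size that up. Small gold cores with charged polymer coats should remain reasonably dispersed in serum, and we have five washes, trypsinization and cell-free blanks to deal with residue. To pull a true ratio of 2 down to 1.5, we would need a shared background as large as the entire internalized L signal. Some membrane-bound gold will remain, but that much is unlikely after 24 hours of accumulation.

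Could serum proteins coat L and D differently? They could, since proteins are chiral too, and that might help explain why D accumulates more. But we have already supposed a real twofold difference in these wells, and we are choosing a coating for loading cells in this same medium. Gold delivered with help from adsorbed proteins counts just as much. The distinction would matter if we claimed direct recognition of the polymer or switched media.

So we should expect the blank-corrected gold per cell to be about twice as high for D as for L in each cell line where that accumulation difference holds. Equal cores contain equal gold, roughly 3.4 × 10⁻¹⁷ g each, so the particle ratio carries through to the mass ratio. We can book the ICP-MS as planned and, on that result, choose D for loading.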